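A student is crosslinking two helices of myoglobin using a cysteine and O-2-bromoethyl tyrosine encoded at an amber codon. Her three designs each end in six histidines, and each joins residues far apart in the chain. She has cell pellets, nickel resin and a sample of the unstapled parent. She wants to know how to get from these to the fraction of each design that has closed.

Purify on nickel as usual. His tagging with nickel purification can give misleading oligomers with chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, which call for starting tag-free. Her bromoethyl tyrosine is less reactive and works with tags.

Chains that terminate at the amber codon lack the tag, so nickel selects full-length protein. A long-range staple keeps the denatured chain compact, so it outruns the parent on SDS-PAGE. Staining is roughly proportional to protein mass. Therefore, with band intensities S for stapled, P for parent-like and D for any dimer, the closed fraction is S/(S + P + D).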